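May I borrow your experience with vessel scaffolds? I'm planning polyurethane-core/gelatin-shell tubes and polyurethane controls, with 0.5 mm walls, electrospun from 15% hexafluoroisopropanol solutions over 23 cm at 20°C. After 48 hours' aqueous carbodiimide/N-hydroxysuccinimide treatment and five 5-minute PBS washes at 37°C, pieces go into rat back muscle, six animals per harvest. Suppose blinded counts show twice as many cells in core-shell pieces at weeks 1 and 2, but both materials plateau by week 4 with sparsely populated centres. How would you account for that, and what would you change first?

The pattern has two parts to explain: an early advantage that depends on the fibre surface, and a later limit shared by both materials. Gelatin supplies adhesion sites and improves wetting, which readily accounts for faster colonisation of accessible spaces. Some of the extra cells could be inflammatory, so twice the count need not mean twice the tissue formation, but that would not explain the empty centres.

Residual hexafluoroisopropanol is a possible shared cause, since it is cytotoxic and can persist in freshly spun fibres. To keep the centres sparse, however, it would have to remain at toxic concentrations for weeks. It is volatile and water-miscible, has only about a micrometre or less to travel out of each fibre, and should diffuse out of a wetted 0.5 mm wall in roughly minutes to tens of minutes. The 48-hour aqueous treatment and washes should remove most of it, with perfused muscle clearing the remainder. Leaching would also be strongest early, when cells are entering successfully, so solvent toxicity fits poorly.

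Geometry fits much better. Conventional electrospinning lays down closely packed fibres, typically leaving openings of roughly a few micrometres. Cells occupy the outer layers but struggle to squeeze their nuclei through successive constrictions, and they cannot readily digest the polyurethane in either material. Oxygen shortage is probably secondary, since the mid-wall is only 250 µm from either face and contains few consuming cells.

The likeliest account is that gelatin speeds attachment and early entry, while small, poorly connected pores limit depth in both scaffolds. The first change should be to open the pore network, for example by co-spinning sacrificial polyethylene oxide fibres and leaching them out, aiming for connected openings of roughly 20 to 40 µm. The gelatin shell is worth keeping. Cell counts by depth would show the benefit, and burst pressure and suture retention would need rechecking.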